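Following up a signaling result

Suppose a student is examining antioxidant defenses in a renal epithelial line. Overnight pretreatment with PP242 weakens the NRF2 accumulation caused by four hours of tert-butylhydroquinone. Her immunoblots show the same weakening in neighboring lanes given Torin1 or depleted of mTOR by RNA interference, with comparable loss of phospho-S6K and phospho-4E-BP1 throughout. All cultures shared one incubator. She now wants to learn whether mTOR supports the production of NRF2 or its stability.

Block NRF2 degradation and see whether the protein still builds up. Apply 2 μM MLN4924 for three to four hours to cultures with and without mTOR inhibition, keeping parallel cultures free of MLN4924. Normalize NRF2 to loading, subtract each baseline, and compare the increases directly. An undiminished increase argues against reduced synthesis and directs attention to stability. A smaller increase makes synthesis worth measuring by metabolic labeling.

This experiment would be premature if PP242 were the only evidence for mTOR. In HEK293T cells, that compound can prevent induction that survives Torin1, rapamycin and starvation, probably by acting on another target. Even a protein as unstable as NRF2 need not depend on mTORC1. Support for that observation is limited and reports vary among laboratories, so each cell system needs its own check with independent interventions.

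The student's neighboring lanes supply that check. A chemically distinct inhibitor and genetic depletion both reproduce the effect. She can reasonably attribute it to mTOR under these conditions and proceed to the mechanism.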